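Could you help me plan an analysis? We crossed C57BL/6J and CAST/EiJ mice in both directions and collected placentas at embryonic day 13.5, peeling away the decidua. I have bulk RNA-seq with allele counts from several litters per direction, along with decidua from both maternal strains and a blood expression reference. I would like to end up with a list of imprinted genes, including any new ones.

Your main job will be to establish which cells make each maternally biased transcript. Maternal cells bordering invasive trophoblast stay attached when you peel, and they express specialized genes that are diluted in whole decidua. A decidual correction can therefore restore 50:50 overall while leaving those genes strongly maternal in both crosses.

1. Score each autosomal gene as its CAST read share with a CAST mother minus its CAST share with a CAST father.
2. Compute r, its expression in decidua of the mother's strain divided by its expression in placenta. Among genes expected to be biallelic, the slope of score against r estimates contamination, c. Subtract c × r from all scores.
3. Keep significant, replicated scores of at least 0.4 in absolute value. Drop genes with r above 3 and new candidates enriched in blood. Retest new maternal candidates with your highest c and a cutoff such as 0.7.
4. Compare what remains with validated imprinted genes. Be suspicious if new calls are nearly all maternal and seldom near parent-specific methylation, although some imprints do not need methylation.
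5. Locate the transcripts by RNA in situ hybridization or spatial single-cell data, even for candidates that passed every filter comfortably. Signal in maternal cells beside trophoblast makes the bulk ratio uninterpretable. Additional signal in trophoblast does not rescue it, since both sides often express the same gene.
6. Measure fetal alleles directly in cultured trophoblast, in cells of verified fetal genotype, or after embryo transfer into mothers distinguishable from both parental strains.

Until that last step is done, keep new maternal candidates off your list. Report that the tissue is maternally biased, that either interface cells or imprinting could explain this, and that allelic usage in trophoblast is unresolved. Paternal bias cannot arise from maternal cells. Treat the X chromosome separately, because mouse trophoblast normally expresses the maternal copy.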